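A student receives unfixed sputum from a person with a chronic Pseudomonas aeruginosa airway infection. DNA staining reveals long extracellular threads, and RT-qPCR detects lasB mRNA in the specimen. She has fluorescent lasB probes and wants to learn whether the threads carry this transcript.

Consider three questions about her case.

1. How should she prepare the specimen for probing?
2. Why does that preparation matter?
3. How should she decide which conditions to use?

1. She should digest it lightly first, giving aliquots 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I with magnesium and calcium for 30 minutes at 37°C, then rinsing.
2. DNA in the threads keeps probes from reaching the attached RNA. Direct probing can therefore miss it, whereas limited digestion can brighten the signal roughly tenfold.
3. She should take the smallest dose that clearly labels unbroken threads, checked against equally digested scrambled-probe controls. Around 0.4 mg/mL, expect sputum to dissolve. Experience with sputum is limited, so her own series must decide.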